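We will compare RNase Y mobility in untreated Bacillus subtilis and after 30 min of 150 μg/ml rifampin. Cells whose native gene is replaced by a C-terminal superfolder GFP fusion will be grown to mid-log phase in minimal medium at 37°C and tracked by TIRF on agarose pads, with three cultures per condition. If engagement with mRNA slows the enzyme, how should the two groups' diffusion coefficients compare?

Let's draw RNase Y anchored in the membrane, with its catalytic region facing the cytoplasm. When it holds an mRNA, possibly loaded with ribosomes, it is tethered to something large. Rifampin blocks transcription initiation, and most B. subtilis messages have half-lives of a few minutes, so 30 minutes should remove most of that load.

Now we ask what else each ingredient does. Could superfolder GFP disable or destabilise the enzyme? It folds well and sits at the opposite end from the membrane anchor. To erase our comparison, it would have to largely abolish RNA engagement or be extensively cleaved off. Because the fusion is the only copy, a defect that severe should show up as slow growth and abnormal cell shape. Normal growth beside the parent and a full-length band would cover this, and a mild defect would be shared by both groups.

Rifampin is coloured and absorbs blue light, but at roughly 0.2 mM over the submicrometre depth sampled by TIRF, the attenuation is negligible. It also stops growth and loosens the nucleoid, while its solvent could slightly alter membrane fluidity. To reverse our result, such effects would have to slow the enzyme more than losing its RNA load speeds it up, and we have no particular reason to expect that. They do mean that a speed-up alone would not prove the mechanism, and we should match the solvent in the controls.

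The pad and coverslip can cool the cells, limit oxygen and dilute the drug. The first two affect both groups alike if we image promptly at 37°C, and putting rifampin in the treated pads handles the third.

So, if mRNA engagement slows RNase Y, we expect a higher diffusion coefficient in rifampin-treated cells than in untreated cells, with a smaller slow fraction and steeper mean squared displacement curves. The size of the increase depends on how much of the enzyme was engaged beforehand.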